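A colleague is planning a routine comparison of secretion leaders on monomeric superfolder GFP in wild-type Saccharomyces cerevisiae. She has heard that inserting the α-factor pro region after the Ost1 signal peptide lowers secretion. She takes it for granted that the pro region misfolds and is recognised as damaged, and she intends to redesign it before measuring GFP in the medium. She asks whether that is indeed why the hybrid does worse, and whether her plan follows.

Join the GFP directly to Ost1 and put the redesign aside. The effect she has heard about is real for this protein and host: the hybrid secretes less than Ost1 alone, which does at least as well as the complete α-factor leader.

Part of the explanation is firm. The pro region's chief service to this GFP, when it follows the α-factor signal peptide, is getting it into the ER. Ost1 accomplishes that with or without it. It is also clear that the sorting receptor Vps10 sends some GFP to the vacuole from both Ost1 constructs, and a greater fraction from the hybrid. Her account of that greater fraction is conjecture, however. Misfolding is conceivable, but loss through Vps10 does not demonstrate it, and she could spend months repairing a fault that isn't there.

The comparison itself is worth doing, since laboratories get different rankings and some proteins favour the hybrid or the complete leader. She should express all three designs from one promoter and pick a few clones of each with equal copy number. She should then immunoblot cells alongside medium, reading band size as well as intensity, and add mass spectrometry if the precise N-terminus matters. The leader to keep is the one that puts the most correctly processed protein in the medium. Where processing is incomplete, the direct fusion is the first thing to try, as it bypasses Kex2 and Ste13 and ought to give more uniform ends.

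If yield remains poor and microscopy shows GFP in the vacuole, she should use vps10-104, which removes domain 1 of the receptor. That lifts secretion roughly 2.5-fold for the direct fusion and eightfold for the hybrid, while mostly sparing the carboxypeptidase Y sorting that a knockout disrupts.

The plan should go ahead as a three-leader comparison, with direct Ost1 as the lead candidate and no pro region mutants.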